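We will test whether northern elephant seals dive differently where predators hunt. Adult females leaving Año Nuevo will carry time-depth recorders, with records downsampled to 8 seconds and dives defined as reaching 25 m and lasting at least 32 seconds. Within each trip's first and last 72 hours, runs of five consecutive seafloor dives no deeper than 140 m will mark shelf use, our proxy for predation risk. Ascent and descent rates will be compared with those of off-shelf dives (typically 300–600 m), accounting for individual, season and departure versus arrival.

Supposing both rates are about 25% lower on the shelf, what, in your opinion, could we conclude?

A female crossing the shelf exhales, leaves the surface, strokes downward and meets the bottom within a minute or two. She follows it and then climbs again. Off the shelf, she descends for roughly five to eight minutes. Her remaining lung gas is compressed early, and she can spend most of that time in a steady glide. Acceleration, turning and near-surface buoyancy therefore occupy much more of a shelf dive, whether or not a shark is nearby.

She also has less reason to dive steeply when the bottom is close and she needs to cover ground. The recorder measures vertical rate, which is swimming speed multiplied by the sine of her pitch. At unchanged speed, flattening from 40° to about 29° lowers that rate by 25%. Buoyancy alone would tend to affect descent and ascent oppositely, but a shallower angle lowers both. Ordinary dive geometry could thus supply the entire result. Accounting for individual, season and trip leg cannot remove this, because shelf dives are shallow by definition and barely overlap the comparison dives in depth.

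The 8-second sampling is a smaller concern. Misplacing a phase boundary by one sample in a 100-second descent changes the rate by roughly 8%. This matters for the shallowest dives but is unlikely to explain the whole difference.

The supportable conclusion is that females change depth more slowly on shallow seafloor dives than on deep oceanic ones, most likely in large part because of depth and geometry. That would demonstrate neither a response to predators nor slower swimming. Comparing rates within a shared depth band, and against off-shelf dives of similar maximum depth, would help, as would measuring pitch and speed. Attributing any remainder to predation requires similarly deep seafloor dives at places or times with independently measured differences in predator presence.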